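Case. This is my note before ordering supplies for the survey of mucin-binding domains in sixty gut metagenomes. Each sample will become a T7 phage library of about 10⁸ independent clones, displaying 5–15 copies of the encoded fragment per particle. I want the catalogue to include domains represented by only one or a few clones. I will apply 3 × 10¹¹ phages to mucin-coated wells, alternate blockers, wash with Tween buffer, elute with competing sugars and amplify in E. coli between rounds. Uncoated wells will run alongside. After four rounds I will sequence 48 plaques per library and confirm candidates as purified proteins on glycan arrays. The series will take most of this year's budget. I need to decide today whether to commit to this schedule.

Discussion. The aim is to recover rare domains, so the test is whether a single clone can survive every step and still be seen. An input of 3 × 10¹¹ phages gives about 3,000 copies of an average clone. Even one percent recovery would leave thirty, so input size is probably adequate. Weak binding is a plausible obstacle, but 5–15 copies per particle should provide useful avidity on densely glycosylated mucin. Plastic and blocker binders are reasonably covered by alternating blockers, uncoated wells and final confirmation with purified protein.

Amplification is harder to dismiss. Growth in E. coli replenishes the phage, but it also selects for inserts that burden replication least. A twofold disadvantage per passage becomes eightfold over three passages. Washing and sugar elution add their own competition, favouring domains that stay attached in Tween yet release with the chosen sugars. Repeated rounds therefore rank real binders against one another and tend to leave a few winners.

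Even perfectly fair enrichment would not solve the problem. If a library contains a thousand equally good binding clones, a domain represented once ends at 0.1 percent of the pool. Its chance of appearing among 48 plaques is about five percent. That sample reliably detects only clones above roughly six percent. The true number of binders is unknown, but a gut community could easily supply that many. Glycan arrays would confirm the winners while revealing nothing about the losses, so the survey could look successful and miss its purpose.

The schedule should not be funded as written, and confidence in that judgment is high. Today's order should cover a pilot on two libraries, with deep sequencing of inserts from the input and from each round's mucin and uncoated eluates before amplification. A known mucin-binding phage, added at the abundance of a single clone, will test whether rare binders are recoverable. The remaining libraries should then be run to the earliest round that separates this phage from background, probably the first or second, with candidates chosen by enrichment.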